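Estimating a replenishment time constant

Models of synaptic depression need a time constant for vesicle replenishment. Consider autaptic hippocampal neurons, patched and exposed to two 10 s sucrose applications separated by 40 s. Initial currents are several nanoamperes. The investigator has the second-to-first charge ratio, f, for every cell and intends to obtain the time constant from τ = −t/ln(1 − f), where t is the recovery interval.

Measure access resistance immediately before both applications. Give a 5 mV hyperpolarizing step about 100 ms ahead of each, and divide its size by the peak capacitive current. Sucrose may roughly double the resistance across this interval, though the evidence is sparse and your own readings should decide. The added resistance reduces the driving force during the second response, which makes replenishment look slow.

The logarithm magnifies the error. If a true fraction of 0.90 were recorded as 0.80, τ would lengthen from about 17 s to 25 s.

Before calculating τ, therefore, rescale each trace point by point as I/(1 − IR/V), where I is current magnitude, R is that application's uncompensated resistance and V is nominal driving force. Subtract the plateau, integrate, and calculate τ from both raw and rescaled charges. Their difference indicates sensitivity to the artifact, although dendritic clamp errors and resistance drift during the application remain.

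An absolute τ also requires full depletion and no lingering receptor desensitization. If the resistances are unavailable, present f as relative recovery at 40 s and collect new recordings for the model.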